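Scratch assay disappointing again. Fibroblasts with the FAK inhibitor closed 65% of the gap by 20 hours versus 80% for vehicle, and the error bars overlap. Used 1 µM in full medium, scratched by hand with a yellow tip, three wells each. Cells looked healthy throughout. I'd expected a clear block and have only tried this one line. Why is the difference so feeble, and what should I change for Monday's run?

Most likely you are only partly inhibiting migration while full serum drives closure through both movement and cell division. Serum can also bind the drug, and 1 µM is a marginal dose for some FAK inhibitors in cells. Hand scratches add enough variation that three wells cannot resolve a modest effect.

For Monday, put confluent cells into 0.5 to 1% serum the night before. Pretreat for an hour with 1, 3 or 10 µM inhibitor or matched DMSO, scratch along a ruler, rinse and replace the drug. Treat an effect seen only at 10 µM cautiously, as it may be off target. Use six wells each, and add about 1 µM cytochalasin D as a positive control.

Mark the plate underside and image the same fields at 0, 6, 12 and 20 hours. Measure area recovered rather than percentage closure, which depends on starting width. Culture inserts help if the scratches remain uneven.

The quickest way to settle it is to blot parallel wells for phospho-FAK Y397 and total FAK. If phosphorylation persists, you need more drug or a fresh stock. If it is gone and the cells still migrate, partial slowing may be the true answer, since FAK also acts as a scaffold and Pyk2 can compensate. At that point, try a second line or FAK knockdown.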